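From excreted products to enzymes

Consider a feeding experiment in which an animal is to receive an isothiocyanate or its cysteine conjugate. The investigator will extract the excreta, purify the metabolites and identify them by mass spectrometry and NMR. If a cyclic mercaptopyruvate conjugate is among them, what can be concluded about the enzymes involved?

Its missing cysteine nitrogen does not establish transamination. For sulforaphane in cabbage stem flea beetle feces, a nitrogen-retaining 4-amino analogue partly converts to this product during purification. The extent is unmeasured, and other systems must be checked individually.

Compare crude extract with a precursor-free diet control by LC-MS, looking 0.984 Da below the product. Trace any such peak with [¹³C₃,¹⁵N]cysteine conjugate, which adds four daltons to the analogue and three to the product. An absent peak cannot exclude earlier conversion. Assay both transamination and amino-group oxidation before selecting enzymes.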